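One hydroxyl group separates tyrosine from phenylalanine. Remove it from sites in a certain bacterial kinase's tail and you prevent their phosphorylation, as intended. You probably also break a contact between subunits, so the resulting fall in polysaccharide output is wrongly put down to missing phosphate. When one part serves two purposes, removing it sacrifices both.

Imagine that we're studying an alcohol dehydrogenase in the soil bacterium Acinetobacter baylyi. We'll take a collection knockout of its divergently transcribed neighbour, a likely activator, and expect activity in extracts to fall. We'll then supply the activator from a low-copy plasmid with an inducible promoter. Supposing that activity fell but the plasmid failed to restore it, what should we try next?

Ask whether the piece we removed had two jobs. If it did, the defect overstates the job we know about, and giving that one back won't cure it. Our hydroxyl is the deleted DNA, which may have carried both the activator gene and the front of the dehydrogenase gene. We could waste weeks adjusting induction, believing in a dependence we'd never shown.

Here that's a suspicion. In E. coli it's a fact: the Keio knockout of the activator yqhC also removes the start of its target, yqhD, so its low activity can't demonstrate dependence. Get out the construction primers, then, and map what is really gone. If the gap reaches the dehydrogenase gene or its promoter, excising the marker won't help. Make a fresh deletion within the activator's coding sequence, verify its junctions, and repeat both the assay and the rescue.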